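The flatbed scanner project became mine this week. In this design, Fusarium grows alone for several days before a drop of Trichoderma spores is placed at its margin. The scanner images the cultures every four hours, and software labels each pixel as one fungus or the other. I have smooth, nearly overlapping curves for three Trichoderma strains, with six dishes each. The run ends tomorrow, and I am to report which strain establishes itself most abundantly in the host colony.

My first thought was to fit growth rates, but a pixel gets one label however much mycelium lies behind it. Scanning more often cannot reveal the thickness of the mat, or Trichoderma travelling along the agar under the Fusarium. Starting from spores removes neither possibility. These curves describe surface spread, and I will report them as that.

For abundance, I have to sacrifice the dishes after the last scan. I will use each Fusarium outline as my boundary and lift all the mycelium within it, taking particular care over the lowest layer. Cores would be quicker, but they could miss pockets of invasion.

Each harvest gets weighed, frozen and homogenized separately before I extract a known mass. I will run absolute qPCR with primers specific to a Trichoderma gene present once per genome, reading copies from a standard curve. Scaling by dilution, by elution over template volume, and by harvested over extracted mass gives copies per colony. A difference d between strains in mean log10 copies is then a 10^d-fold difference in Trichoderma DNA.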